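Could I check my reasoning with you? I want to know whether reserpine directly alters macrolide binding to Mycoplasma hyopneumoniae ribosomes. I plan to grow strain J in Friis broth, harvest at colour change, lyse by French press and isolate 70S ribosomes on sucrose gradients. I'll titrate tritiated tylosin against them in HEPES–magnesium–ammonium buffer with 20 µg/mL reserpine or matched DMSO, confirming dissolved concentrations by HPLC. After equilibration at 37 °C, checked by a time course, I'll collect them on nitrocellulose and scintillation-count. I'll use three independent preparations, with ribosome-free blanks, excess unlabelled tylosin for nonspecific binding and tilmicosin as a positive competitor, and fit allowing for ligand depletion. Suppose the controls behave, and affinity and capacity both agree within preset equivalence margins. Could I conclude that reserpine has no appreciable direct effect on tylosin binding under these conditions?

A null result is informative only if reserpine had a fair chance to act, so I will start with concentrations. Twenty micrograms per millilitre is about 33 micromolar, whereas tylosin and ribosomes would probably be used at roughly nanomolar to submicromolar levels. Reserpine should therefore be in large excess, and ribosomal binding could hardly deplete it. Its poor water solubility could reduce the real exposure, but your HPLC measurement addresses that directly.

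Next I wonder whether tight binding could conceal an affinity change. If ribosome concentration greatly exceeded the dissociation constant, both curves would mainly count sites. However, a fit allowing for depletion would then give poorly bounded affinities, which should fail a proper equivalence test. Saturating tylosin could also overwhelm a weak competitor, but a titration includes lower occupancies, and tilmicosin shows that the assay can detect competition.

Timing seems covered as well. Tylosin can settle slowly into its tight complex, and your time course checks that it has done so. Filtration takes seconds, while dissociation probably takes minutes or longer, so washing losses should be small. A few picomoles of ribosomes weigh roughly 5 to 10 micrograms, comfortably within the capacity of an ordinary nitrocellulose filter. Even at a modest few curies per millimole, one bound picomole gives thousands of disintegrations per minute. The blanks and excess unlabelled tylosin account for sticking to filters and nonspecific sites.

Mycoplasma cultures yield little material, and some ribosomes may be inactive, but reproducible saturable binding across three preparations would show that enough functional sites survived. Reserpine's effects on efflux cannot plausibly confound purified ribosomes, since there is no intact compartment to pump from. Your claim also leaves effects in living cells open.

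I would go ahead as planned. Given those results, I am fairly confident that the risk of a hidden effect is small, and you could conclude that reserpine has no appreciable direct effect on tylosin binding at the measured concentration under these conditions.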